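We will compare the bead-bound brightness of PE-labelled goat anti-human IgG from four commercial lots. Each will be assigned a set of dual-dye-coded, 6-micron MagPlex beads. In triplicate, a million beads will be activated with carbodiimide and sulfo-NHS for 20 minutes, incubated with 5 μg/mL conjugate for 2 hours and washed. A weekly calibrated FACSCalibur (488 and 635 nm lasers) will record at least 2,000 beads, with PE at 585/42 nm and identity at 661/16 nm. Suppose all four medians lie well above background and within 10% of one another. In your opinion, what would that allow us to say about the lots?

Because each lot has its own bead set, any coding-dye signal in the PE channel would be confounded with lot. However, these dyes are excited mainly by the red laser and emit well beyond the 585/42 nm band. To conceal a meaningful difference, background or absorption would have to vary between sets by around a tenth of the PE signal. That is unlikely with signals well above background on beads designed for a PE reporter, and uncoupled beads of each set would show any offset.

Bead brightness also combines the amount coupled with the fluorescence per conjugate. Carrier protein or amine buffers could compete for activated sites, which matters if formulations differ. Still, large differences in loading would have to offset differences in fluorescence almost exactly across four lots, which is less plausible than the lots simply being similar.

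The result would support saying that the four lots give comparable bead-bound PE brightness, within about 10%, under this coupling protocol. Smaller differences should not be ranked unless they exceed the scatter between couplings. It would not establish equal PE-to-antibody ratios or equal binding to human IgG, since covalent attachment does not test antigen recognition.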